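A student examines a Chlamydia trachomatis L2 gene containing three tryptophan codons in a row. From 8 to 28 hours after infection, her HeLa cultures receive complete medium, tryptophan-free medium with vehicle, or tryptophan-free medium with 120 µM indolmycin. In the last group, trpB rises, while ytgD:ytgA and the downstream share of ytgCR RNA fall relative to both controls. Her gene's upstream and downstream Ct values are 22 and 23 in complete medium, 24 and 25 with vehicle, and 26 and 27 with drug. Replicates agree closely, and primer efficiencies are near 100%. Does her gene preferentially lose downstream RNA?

**Question 1. When would an unchanged result be misleading, and does that apply here?**

It can mislead when tryptophan has only been left out of the medium and starvation is judged by trpRBA, abnormal morphology or genome counts. These can all respond strongly without ytgCR polarity, possibly because host tryptophan keeps some tRNA charged. The evidence for this gap is limited, which is one reason to check polarity directly in each experiment.

Her cultures received indolmycin, which blocks tRNA charging, in medium free of competing tryptophan. The expected polarity responses appeared both across the ytg operon and within ytgCR. Her treatment was therefore capable of producing the effect, and she can read the comparison in the ordinary way.

**Question 2. How should she calculate the answer?**

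She first confirms that the amplicons lie on either side of the codons and that efficiencies are within 95–105%. She then calculates the downstream-to-upstream ratio, 2^(Ct5′ − Ct3′), for each condition.

Complete medium gives 2^(22 − 23) = 0.5. Vehicle gives 2^(24 − 25) = 0.5, and indolmycin gives 2^(26 − 27) = 0.5. Dividing the drug value by either control gives 1.

She repeats this for each biological replicate and estimates a confidence interval on the change in Ct difference. The baseline of 0.5 is not a starvation effect, since fed cultures share it. The higher Ct values after treatment affect both ends equally and cancel out.

**Question 3. What should she report?**

She should report that her gene showed no detectable polarity under an indolmycin treatment that polarized the positive controls. This is biologically reasonable, because three consecutive tryptophan codons do not guarantee a response. She should state the strain, host cells, dose and treatment window, and show the control ratios beside her own. She does not need a harsher treatment to support that statement, and there is no induced loss in her gene to investigate with a Rho inhibitor.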